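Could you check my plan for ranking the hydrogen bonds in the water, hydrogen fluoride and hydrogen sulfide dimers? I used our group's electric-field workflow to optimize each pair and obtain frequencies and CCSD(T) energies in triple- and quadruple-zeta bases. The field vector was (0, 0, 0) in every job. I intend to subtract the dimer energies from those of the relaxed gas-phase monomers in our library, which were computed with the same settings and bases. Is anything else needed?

A polar molecule in an electric field is stabilized even when it has no partner. When a field is applied, ordinary gas-phase references therefore inflate the apparent binding, and the monomers must be reoptimized in that field. Contact lengths can then hide strengthening, and the donor red shift serves only as support, especially near 0.5 V/Å.

Your field vector is zero throughout. The dimers and library monomers already share the same conditions, so your subtraction is right and you need no new monomer jobs.

Confirm that each dimer has no imaginary frequencies. Extrapolate each correlation energy as (64E₄ − 27E₃)/37, where E₃ and E₄ are the triple- and quadruple-zeta values, and add a well-converged Hartree–Fock energy. Then calculate D = 2E_monomer − E_dimer and rank the pairs, with the largest value marking the strongest binding.

Label the results as electronic binding energies that include monomer deformation. If you also want to compare them with measured dissociation energies, include the zero-point energies of both dimers and monomers in the usual way.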